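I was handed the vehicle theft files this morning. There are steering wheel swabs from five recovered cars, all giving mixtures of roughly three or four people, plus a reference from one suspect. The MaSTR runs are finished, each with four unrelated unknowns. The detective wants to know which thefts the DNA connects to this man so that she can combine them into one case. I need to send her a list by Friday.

A quick list based on the "sub-source" values could connect him to cars carrying none of his DNA. Those are Simple LRs, which combine loci without keeping him in one contributor position. Wherever a wheel really has three donors, my four-person model could push that number above 1 for a stranger. The same error repeated across cars would look like a series.

Each link needs the Overall LR, although its label reads "sub-sub-source". I will check that our version computes (1/N) × Σᵢ Πₗ LR(i,l), multiplying over loci l for each position i before averaging the N positions. He can then be any contributor, provided he is the same one throughout.

Next I will rerun every wheel with three contributors, remembering that undercounting can exclude a real minor donor. The evidence about overcounting is thin, so I will also try simulated non-contributors under both models. At most about 1/x should reach an LR of x.

The detective will get each car's Overall LRs, with values near 1 marked uninformative and count-dependent links identified.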